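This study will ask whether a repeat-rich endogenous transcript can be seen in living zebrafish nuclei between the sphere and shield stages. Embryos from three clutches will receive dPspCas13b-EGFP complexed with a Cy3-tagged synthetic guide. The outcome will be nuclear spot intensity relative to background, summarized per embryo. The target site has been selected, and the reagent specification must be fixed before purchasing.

Guides will carry Cy3 solely on the 5′ spacer terminus, and the 3′ direct repeat will remain ordinary RNA. This placement normally raises signal-to-noise above that of a bare guide. Dye on the repeat, which the protein must recognize, can prevent labeling altogether and would make a negative result uninterpretable. Any switch to RfxCas13d will move modifications to the 3′ terminus, where its spacer lies. Because the supporting evidence is limited, we will compare EGFP puncta against bare and non-targeting guides. Cy3 brightness will count only as proof of delivery.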